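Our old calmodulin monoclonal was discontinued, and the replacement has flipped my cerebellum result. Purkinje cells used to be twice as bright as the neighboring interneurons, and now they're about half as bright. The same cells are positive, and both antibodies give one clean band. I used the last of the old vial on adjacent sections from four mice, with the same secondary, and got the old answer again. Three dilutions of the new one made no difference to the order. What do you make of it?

The likeliest explanation is that both antibodies recognize calmodulin but prefer different states of it. Calmodulin changes shape with calcium and binds many partners, and fixation can lock in those differences. Purkinje cells are rich in calmodulin-binding proteins such as PCP4, so an epitope could be exposed there and hidden in interneurons, or the reverse. A clean band shows specificity for denatured protein, but says little about accessibility in tissue. Your adjacent sections and dilutions largely exclude the animals, secondary and concentration, so for now neither ratio can be read as abundance.

Less likely, one epitope carries a modification that differs between the cell types, or one clone cross-reacts in tissue with a related protein such as calbindin or parvalbumin. Isoforms won't explain it, because the three mouse calmodulin genes encode the same protein.

Ask both suppliers about the epitope and calcium dependence. Then run the new antibody on adjacent sections with no retrieval, citrate at pH 6, and Tris-EDTA at pH 9 (about 20 minutes at 95°C for each buffer), plus one treated with 1% SDS for five minutes. Also compare staining in TBS containing 1 mM calcium or 5 mM EGTA, though fixation may blunt that effect. If unmasking brightens the Purkinje cells and restores the old order, the new clone was probably missing a hidden pool. If nothing moves, the old clone may have been the biased one. Try a polyclonal against the whole protein next, and check cross-reactivity by preabsorbing with the related proteins.

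If your conclusion depends on which cell has more, use an antibody-free measurement, such as targeted mass spectrometry on sorted or laser-captured cells, normalized to total protein. Capture interneuron cell bodies individually, because bulk molecular layer is full of Purkinje dendrites. In situ hybridization for Calm1, Calm2 and Calm3 is easier, but only supporting evidence.

Meanwhile, image the last old-antibody slides thoroughly before they fade, and report the results by clone without pooling them.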